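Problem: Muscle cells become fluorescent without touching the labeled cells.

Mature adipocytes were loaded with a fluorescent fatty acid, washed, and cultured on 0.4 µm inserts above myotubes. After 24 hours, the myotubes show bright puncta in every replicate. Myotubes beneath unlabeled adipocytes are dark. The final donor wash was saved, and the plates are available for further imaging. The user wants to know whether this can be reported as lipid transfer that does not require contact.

Signal like this arises when donors release labeled lipid in a form that passes through the pores and is taken up below. Adipocytes release abundant fatty acids, which bind albumin and cross a 0.4 µm membrane readily.

Inserts can mislead when recipients stay dark. The membrane may hold back large microvesicles or released lipid droplets, so a negative result needs comparison with unfiltered conditioned medium. Here the myotubes are bright. Retention by the membrane can only reduce transfer, so it cannot explain this result. Proceed with the ordinary insert controls.

1. Apply the saved final wash to fresh myotubes for 24 hours. They should stay near background. If they brighten, wash the donors more thoroughly and repeat the experiment.
2. Inspect the membrane for damage and the lower well for stray adipocytes, confirming that the populations stayed apart.
3. Collect confocal stacks to establish that the puncta lie inside the myotubes.
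4. Measure recipient intensity with identical imaging settings, and subtract the intensity of myotubes cultured beneath unlabeled donors.
5. Summarize the corrected values across independent cultures.

If these checks pass, report that labeled lipid moves from adipocytes to myotubes without contact, and that at least some of it travels in a form small enough to cross 0.4 µm pores. No additional culture format is needed for that claim.

Keep the conclusion to what was tested. The experiment does not measure everything the adipocytes release, and it does not identify the carrier, since both albumin-bound fatty acids and exosomes fit through the membrane.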